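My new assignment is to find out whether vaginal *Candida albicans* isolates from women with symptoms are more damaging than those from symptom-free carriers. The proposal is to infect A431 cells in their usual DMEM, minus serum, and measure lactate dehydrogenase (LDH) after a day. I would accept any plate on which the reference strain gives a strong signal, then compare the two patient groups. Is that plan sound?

A hasty result could say that damage is unrelated to symptoms when both groups were simply below detection. My acceptance rule wouldn't catch that, because an unusually vigorous reference can't show that weaker strains are measurable.

Vaginal isolates can stay as yeasts or short germ tubes in shaken, serum-free DMEM while the reference makes hyphae. Most filament in buffered RPMI-1640. That makes RPMI my starting choice, though failed damage assays in DMEM are anecdotal and I need a pilot to settle it.

1. I'll seed 5 × 10⁴ cells per well in a 96-well plate, grow them to confluence, serum-starve overnight and count a spare well.
2. I'll prepare both media without serum or phenol red. Serum would encourage hyphae, but it adds LDH background and can cause clumping.
3. I'll infect under CO₂ with the reference and three isolates from each group, in both media, at one yeast per 100 cells and one higher dose.
4. Each medium gets uninfected and full-lysis wells. The uninfected ones will also show whether my cells tolerate RPMI.
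5. I'll inspect hyphae at 4 and 24 hours and measure supernatant LDH at 24 hours.
6. Within each medium, I'll calculate percent damage as 100 × (infected − uninfected) / (full lysis − uninfected).

In RPMI on A431 cells, I expect most isolates to reach about a tenth to a third of the reference's damage. That separates strong from weak, but I won't build the analysis on fine rankings or equate a negative well with harmlessness in a woman.

Clear signals and similar rankings in both media would let me keep DMEM, as would rescue at the higher dose without saturating the reference. Damage only in RPMI means using RPMI. If only the reference registers in both, I'll try a longer infection or another medium. I'll hold the group comparison until I have conditions that detect the isolates themselves.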